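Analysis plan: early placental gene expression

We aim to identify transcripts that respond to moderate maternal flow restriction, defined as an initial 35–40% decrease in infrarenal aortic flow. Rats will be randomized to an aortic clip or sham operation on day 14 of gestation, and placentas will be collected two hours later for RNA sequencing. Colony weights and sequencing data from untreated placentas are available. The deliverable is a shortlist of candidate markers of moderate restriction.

The usual approach labels dams with 0.20–0.23 mm clips as "40% restricted," but their initial aortic flow loss is around 85% or more, so our shortlist would describe near occlusion. We will instead start at 0.43 mm. Because this size is provisional, pilot dams will carry a transit-time probe distal to the clip, and we will refine the gap until 100 × (1 − flow after / flow before) lies within 35–40%. Only dams receiving that verified gap will enter the moderate-versus-sham expression contrast.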